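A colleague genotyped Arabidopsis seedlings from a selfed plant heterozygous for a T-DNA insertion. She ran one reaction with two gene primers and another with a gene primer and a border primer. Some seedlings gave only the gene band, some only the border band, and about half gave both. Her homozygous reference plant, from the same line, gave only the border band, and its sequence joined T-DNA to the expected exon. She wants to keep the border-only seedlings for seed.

Her reading is sound, and she can keep those plants as homozygotes.

The question for a reviewer is whether the insertion really interrupts the interval being amplified. Assays go wrong when that is assumed from a stock description. In Drosophila, ebony e^1 is listed as an exon 2 insertion, but homozygotes can still give a normal-sized product there. Fly workers can turn to e^11, with its confirmed deletion of about 500 bp and no detectable protein despite raised mRNA. Experience is mixed across laboratories, so the test is always to amplify from known homozygotes of one's own stock.

Had her line suffered that problem, every seedling would have kept the gene band. Even with a working border reaction, homozygotes would have resembled heterozygotes. Her reference homozygote loses the gene band, and its junction sequence places the insertion in the expected exon. The concern therefore does not apply.

She should finish the job in the standard way.

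1. She should read the two reactions together for each seedling. The gene band alone means wild type, both bands mean heterozygous, and the border band alone means homozygous.
2. She should keep a known heterozygote and a water blank in every run. The first shows that both reactions work with her extraction, and the second reveals contamination.
3. She should repeat any sample that gave neither band, since a failed reaction carries no genotype information.
4. She should tally the three classes against 1:2:1. Finding about half with both bands already fits that expectation.
5. She should label the homozygotes, collect their seed separately, and save wild-type siblings as controls.

If she later wants to claim that the gene product is absent, she should examine the protein, because genotype and transcript level do not settle that. Her present purpose needs no new allele or redesigned primers.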